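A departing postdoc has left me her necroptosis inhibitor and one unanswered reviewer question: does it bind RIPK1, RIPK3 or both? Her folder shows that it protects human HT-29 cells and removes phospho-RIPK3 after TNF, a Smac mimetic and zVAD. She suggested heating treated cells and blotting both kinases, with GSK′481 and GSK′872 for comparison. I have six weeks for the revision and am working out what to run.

I should decide RIPK3 binding with recombinant human kinase domain, and order it now along with RIPK1. Her suggestion assumes GSK′872 will stabilize RIPK3 in cells. It binds and inhibits the purified protein, but I expect its cellular curve to coincide with vehicle even at 20 µM. That would leave me defending a negative without a working control. Her phospho-RIPK3 blot cannot help, because blocking RIPK1 upstream erases that band too.

I will begin with dye melts containing SYPRO Orange and 6–12 µg protein per 25 µl, going from 25 to 80 °C at 1 °C per minute. The inhibitor gets a threefold series down from 30 µM, with vehicle wells and 30 µM GSK′872 as my RIPK3 reference.

After trimming everything past each peak, I will take Tm from a Boltzmann fit and subtract vehicle. Then I will fit ΔTm = ΔTmax × C/(K + C) against concentration C. I must label K an apparent affinity, as it can sit more than tenfold above the enzymatic IC50.

For confirmation, I will try four-hour ADP-detection reactions with 10 µM ATP and either 10 nM RIPK3 or 200 nM RIPK1. Wells with 1 µM GSK′872 will define fully inhibited RIPK3.

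Her cell experiment still suits RIPK1. I will give 20 µM compound for an hour, heat for three minutes across 44–52 °C and require stabilization by GSK′481. If I add RIPK3, I will start at 45–53 °C and recenter on my vehicle curve. The unexplained GSK′872 behavior rests on few cell lines, and our compound might differ, so I would pursue a repeatable shift.

If our compound shifts and inhibits purified RIPK3, I will report binding. If it does neither while GSK′872 does both, I can tell the reviewer that it probably does not target that kinase domain.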